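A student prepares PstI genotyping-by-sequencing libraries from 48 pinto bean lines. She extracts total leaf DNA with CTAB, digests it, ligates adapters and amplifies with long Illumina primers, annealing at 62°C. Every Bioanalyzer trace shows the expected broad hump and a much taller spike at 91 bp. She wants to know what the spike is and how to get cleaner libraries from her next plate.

**1. What is the likeliest source?**

It is probably an off-target amplicon from mitochondrial DNA, formed when the primers anneal partially. Primer dimer looks similar, but size cannot establish origin. A misprimed plant product needs no ligated adapters, so it can be shorter than any proper library molecule.

**2. How can she check?**

She should process total, mitochondrial, nuclear, chloroplast and lambda DNA, plus water, identically. A spike confined to the first two implicates mitochondria. One in lambda or water implicates reagents. Mispriming itself remains an inference.

**3. What should she change?**

She should resuspend frozen, ground young leaf in 100 mM Tris-HCl (pH 8), 50 mM NaCl, 0.5% Triton X-100 and 1% beta-mercaptoethanol to dissolve organelle membranes. After 10 minutes at 200 g, she extracts only the nuclear pellet.

She should also anneal hotter, using primers long enough to bind at 72°C. The program is 95°C for 2 minutes, about 24 cycles of 95°C and 72°C for 20 seconds each, and 72°C for 5 minutes. Once traces show that the spike has shrunk, she can gel-select 200 to 500 bp.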